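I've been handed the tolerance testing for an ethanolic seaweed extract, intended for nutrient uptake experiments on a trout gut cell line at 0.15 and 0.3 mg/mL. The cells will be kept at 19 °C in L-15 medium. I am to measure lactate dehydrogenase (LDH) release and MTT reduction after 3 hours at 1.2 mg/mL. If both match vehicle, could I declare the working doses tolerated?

What gives me pause is treating the amount added as the amount available. With poorly soluble substances, raising one can lower the other. I remember that drug-loaded gel films can release less drug when packed with more, probably because it precipitates within the gel.

My 1.2 mg/mL well could be that overpacked film, holding the seaweed's lipids in particles. I would then underestimate damage and measure uptake in leaky cells.

So I couldn't declare it. On human intestinal cells, ethanolic plant extracts can appear harmless at precipitating doses and cause leakage at lower ones, even while MTT looks normal. Precipitation is only the suspected explanation, and seaweed on trout cells may behave differently.

To find out, I'll measure LDH across seven twofold dilutions from 1.2 to about 0.02 mg/mL, with ethanol matched and vehicle and full-lysis controls. I'll also read absorbance before and after spinning cell-free mixtures held at 19 °C. I'll approve only doses below the first to exceed 10% release, and distrust any recovery above it.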